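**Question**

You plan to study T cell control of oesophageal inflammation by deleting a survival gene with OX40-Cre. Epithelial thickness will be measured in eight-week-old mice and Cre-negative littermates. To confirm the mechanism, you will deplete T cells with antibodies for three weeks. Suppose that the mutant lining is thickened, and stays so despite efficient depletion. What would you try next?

**Model answer**

The target cells are defined by one gene's activity, in an organ where its exclusivity is untested. Other cells sharing that activity would have their effects misassigned. Similarly, rat fat stromal cells already express several supposed myelin-cell markers, which exaggerates their conversion in reprogramming experiments. Here the lining itself may have lost the gene, so invoking lasting T cell damage could be wrong.

OX40-Cre recombines extensively in healthy epidermis and hair follicles, deleting in keratinocytes alongside T cells. For oesophagus that is grounds for suspicion only. Inspect reporter sections and assay deletion in sorted epithelium. Then put mutant marrow into Cre-negative hosts and wild-type marrow into mutants, with controls, waiting eight to twelve weeks. Thickening of epithelial origin should follow host genotype.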